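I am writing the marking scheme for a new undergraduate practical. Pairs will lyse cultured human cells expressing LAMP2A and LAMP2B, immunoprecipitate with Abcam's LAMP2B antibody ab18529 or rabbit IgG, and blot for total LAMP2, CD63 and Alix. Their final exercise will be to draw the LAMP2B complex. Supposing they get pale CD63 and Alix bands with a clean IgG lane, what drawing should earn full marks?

Those lanes would not justify any drawing of a LAMP2B complex. Ab18529 brings down substantial LAMP2A from human cell lysate. CD63 and Alix co-precipitate with LAMP2A and show up weakly with ab18529, so you could be rewarding students for attaching them to the wrong isoform. My own view is that the antibody catches LAMP2A itself and the two proteins ride along with it. Your lot and cell line might behave differently, so rehearse the following and then build it into the class.

1. Have each pair split one lysate into three equal portions, for ab18529, anti-LAMP2A ab18528 and matched rabbit IgG. Keep some as input. Ab18528 has not shown noticeable recovery of LAMP2B.

2. Blot the input and all eluates for CD63, Alix and, above all, LAMP2A with an isoform-specific antibody. Your total LAMP2 blot would look convincing with either isoform on the beads.

3. Ask students to compare LAMP2A in the ab18529 and IgG lanes before interpreting anything else. An excess over IgG makes the pulldown mixed.

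4. Have them identify proteins present in both tail-antibody pulldowns. A band that is weak with ab18529 and strong with ab18528 deserves particular suspicion.

5. Ask for a follow-up to a mixed result. The sensible one to attempt first is the same pulldown in cells that have lost LAMP2A only, with input blots confirming that LAMP2B, CD63 and Alix remain. Any partner still above background there does not depend on LAMP2A for its recovery. This can be a paper exercise if you have no such cells.

Replace the drawing with a question about what the lanes allow them to conclude. For a mixed pulldown, award full marks to students who say that CD63 and Alix co-precipitate with an anti-LAMP2B antibody that also recovers LAMP2A, and who leave both unassigned.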